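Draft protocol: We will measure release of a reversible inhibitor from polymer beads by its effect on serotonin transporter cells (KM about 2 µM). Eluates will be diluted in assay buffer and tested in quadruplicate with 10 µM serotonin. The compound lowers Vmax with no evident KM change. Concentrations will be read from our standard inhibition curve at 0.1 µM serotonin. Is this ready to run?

Comments: Standards and unknowns meet the target at different degrees of saturation. Turnover alters which conformation predominates, so equal amounts of a state-selective blocker need not inhibit equally.

Your eluates will encounter largely inward-facing transporters, held up at their slow return step, while the standards describe outward-facing ones. If the compound favours the inward state, you could overestimate release about threefold. An apparently constant KM does not exclude this, because scatter readily masks the expected decrease. Before treating potency as fixed:

1. Titrate pure compound in parallel at 0.1, 2 and 10 µM serotonin, with matched preincubation and linear uptake.
2. Calculate IC50(0.1 µM)/IC50(10 µM). A confidence interval wholly above 1 means that serotonin strengthens inhibition.
3. Read the eluates against the 10 µM standards.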